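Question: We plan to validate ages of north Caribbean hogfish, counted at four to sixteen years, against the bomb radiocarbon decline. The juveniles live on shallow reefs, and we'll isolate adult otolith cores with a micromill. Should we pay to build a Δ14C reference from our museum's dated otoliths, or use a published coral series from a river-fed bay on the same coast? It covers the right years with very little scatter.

Best answer: Consider what each reference is a record of. Low scatter shows that a source is consistent with itself. Transfer its numbers to something else and you also transfer whatever made that source distinctive. Chemists run into this when they expect coarse copper granules to destroy pesticides as copper powder does. They overpredict the losses, probably because granules expose less surface.

You would be expecting hogfish to record what that bay's coral recorded. If the coral is higher, accurate counts will plot below its line and look excessive, while counts that miss zones may match beautifully.

And in your region a coral can be higher, even with a river nearby. The explanation is untested, but an offset of about 5‰, on a decline of 2.3‰ a year, means that matching fish are underaged by about two years.

Use the museum. Take 25 to 30 age-0 otoliths or adult edges, covering several sites and about three decades. Regress Δ14C on formation date, which also lets you measure the coral's offset. Then sum your cores' squared residuals from the otolith line, and repeat with all ages shifted one, two and three years each way. A minimum at zero supports your counts, though a one-year bias may remain unresolved.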